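A mass spectrometrist naturally expects a gentle discharge source to leave molecules whole. In very dry gas, however, small ketones shatter, probably because a more energetic proton donor takes over. One compound then produces several peaks that could suggest a mixture.

A chemist likewise expects hydrochloric acid to remove only a protecting group. On a very electron-rich ring it can also remove bromine or exchange it for chlorine, probably by reversing the bromination. Each procedure manufactures variety that was absent from the starting material.

**Exercise**

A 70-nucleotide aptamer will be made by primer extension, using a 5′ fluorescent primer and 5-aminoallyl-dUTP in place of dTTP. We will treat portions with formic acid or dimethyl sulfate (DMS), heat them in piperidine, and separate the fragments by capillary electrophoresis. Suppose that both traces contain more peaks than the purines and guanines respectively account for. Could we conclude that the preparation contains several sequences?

**Solution**

The sample is being judged only after aggressive chemistry has acted on a nonstandard structure. When that structure offers another place to react, a single substance can look like several.

Piperidine cleavage after acid or DMS corresponds to the ion source or the deprotection, and aminoallyl-dU to the vulnerable ketone or ring, although no common mechanism is implied. Surplus peaks would exaggerate heterogeneity, and we might discard a sound preparation.

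So the conclusion would be premature. On gels, aminoallyl-dU gives cleavage bands in both reactions, where thymine leaves gaps. The evidence is limited and the cause unknown, but a capillary should detect the same cuts. Reassign the formic acid trace as A, G and aminoallyl-dU, and the DMS trace as G and aminoallyl-dU. Then process the same sequence made with dTTP, comparing patterns because migration times may differ. If this explanation is right, the surplus peaks should match the modified positions and be missing from the thymine version.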